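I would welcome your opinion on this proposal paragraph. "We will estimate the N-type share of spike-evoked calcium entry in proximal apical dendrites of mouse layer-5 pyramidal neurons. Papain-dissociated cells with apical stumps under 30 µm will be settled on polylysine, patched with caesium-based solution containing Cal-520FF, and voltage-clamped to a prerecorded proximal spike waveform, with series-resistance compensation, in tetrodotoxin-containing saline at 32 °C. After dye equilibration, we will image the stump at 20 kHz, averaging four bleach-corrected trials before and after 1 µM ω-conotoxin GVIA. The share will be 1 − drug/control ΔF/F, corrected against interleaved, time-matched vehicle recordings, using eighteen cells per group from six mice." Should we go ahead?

My first question is whether the toxin could change the stimulus as well as the calcium entry. In a freely firing neuron, blocking N-type channels can reduce calcium-activated potassium current, broaden the spike and admit extra calcium through other channels, hiding the N-type share, although results on this effect differ between labs. Here the waveform is imposed, caesium suppresses potassium currents and tetrodotoxin prevents sodium spikes, so that feedback is largely removed. A thick stump under 30 µm should also follow the somatic command closely with series resistance compensated.

Next I wonder whether fluorescence will scale with entry. Cal-520FF has a dissociation constant of roughly 10 µM, well above the likely bulk calcium rise from one spike, so saturation should be slight. The signal will be small at 20 kHz, but pooling pixels and averaging four trials should help, and the transient lasts many frames. Equilibration keeps dye buffering similar across the comparison, while buffered calcium diffuses only roughly a micrometre during the rise, too little for the soma to contribute much.

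Rundown could masquerade as block, particularly because GVIA barely washes out. However, the interleaved, time-matched vehicle recordings estimate that loss, along with cumulative light damage. At 1 µM, the toxin should give essentially complete, selective N-type block.

Finally, I consider the preparation. Papain and dissociation could alter channels or remove their normal modulation, so the share might differ in intact tissue. But isolation is what makes good voltage control possible, and the paragraph states the preparation and confines its question to the proximal dendrite. I see that as an ordinary limit on interpretation.

I would go ahead as planned. I am fairly confident that the main risks of a misleading estimate are already controlled.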